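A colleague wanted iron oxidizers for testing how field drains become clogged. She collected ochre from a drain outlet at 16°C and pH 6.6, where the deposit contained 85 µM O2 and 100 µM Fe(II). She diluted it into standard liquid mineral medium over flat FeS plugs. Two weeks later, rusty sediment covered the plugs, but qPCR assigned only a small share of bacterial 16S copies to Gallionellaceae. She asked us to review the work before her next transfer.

Results like these can arise because iron oxidizers make their own ballast. Cells sink with their oxides and, in a tube with a flat plug, land on FeS where almost no oxygen remains. Rust also forms chemically, so its presence does not prove growth. Another transfer would repeat the problem. Semisolid medium would hold the cells up, but at much lower O2 and Fe(II) than the drain provides, and its agarose might feed heterotrophs.

The essential revision is a landing place beside the FeS. She should set 1–2 mL of sterile medium containing 0.5% agarose in a 10 mL screw-cap tube for 30 minutes. Next she should autoclave a 1:1 mixture of FeS suspension and medium with 1.3% agarose, and solidify 0.5–0.8 mL along one side with the tube tilted about 45°. The base left uncovered forms a shelf. Over this go 4 mL of agarose-free medium and an air headspace, which allows for oxygen falling toward the bottom.

Her medium also needs replacing. It should copy the drain's Na, K, Mg and Ca, verified by conductivity, and supply about 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals. Bicarbonate and CO2 added after autoclaving set the drain's pH and alkalinity.

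For two weeks, she should monitor sterile tubes with an oxygen microelectrode and a colorimetric iron assay, varying plug size or liquid depth until the shelf approaches 85 µM O2 and 100 µM Fe(II). She can then add 100 µL of 10^-4 to 10^-6 ochre dilutions, incubate for 14 days in darkness at 16°C, and repeat her qPCR on shelf deposits. The tube with the highest copy ratio goes through three or four dilution series to 10^-7 and a purity check.

Support for this approach is thin outside warm spring mats, so she should compare her cultures' 16S sequences with those in the ochre.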